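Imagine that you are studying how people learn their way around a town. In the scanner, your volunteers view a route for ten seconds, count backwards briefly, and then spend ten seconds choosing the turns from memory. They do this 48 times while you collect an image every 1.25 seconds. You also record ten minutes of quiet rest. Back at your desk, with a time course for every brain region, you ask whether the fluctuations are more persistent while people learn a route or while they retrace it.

You can answer that by joining the short periods and estimating a Hurst exponent, H. But remember this above all: the joining changes the number. An intact task run typically sits well below rest. Segment them both, and most of that gap can vanish, mainly because the task value climbs. If learning scores higher than the whole run, you have not yet discovered anything about learning.

We therefore give everything we compare the same treatment. Take eight images from the start of every viewing period and lay them end to end, in order. You now have 384 points. Do likewise for retracing. Next, slice rest into eight-image pieces, shuffle them, and keep 48.

Now comes detrended fluctuation analysis. Centre each series on zero and keep a running total. Break that total into windows of width s, take out a quadratic from each, and find the root-mean-square leftover, F. Average F over sessions, keeping regions and conditions separate. Plot log F against log s, find small scales where every condition gives a line, and read off the slope. That is H.

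Where do you look for the cognition? Look within each region, setting learning beside retracing and both beside your sliced rest. Large local contrasts can all but disappear in a brain-wide average.

Then check yourself. Scrambled time points should give about one half, though scrambled segments may stay high. The spectral exponent should be roughly twice H minus one, unless nonstationarity interferes.

Why does the value climb? It may be that we disturb the trial rhythm, or that short scales emphasise the smooth blood-flow response. These explanations are untested. You can probe them by fitting intact runs at the same scales and by slicing rest on the task's timetable. Measure the climb too, since strongly driven regions, long blocks or other timings may not show it.

Finally, keep your claim modest. You are comparing short-scale structure, with some backward counting mixed in, and that cannot demonstrate long-range memory inside ten seconds.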